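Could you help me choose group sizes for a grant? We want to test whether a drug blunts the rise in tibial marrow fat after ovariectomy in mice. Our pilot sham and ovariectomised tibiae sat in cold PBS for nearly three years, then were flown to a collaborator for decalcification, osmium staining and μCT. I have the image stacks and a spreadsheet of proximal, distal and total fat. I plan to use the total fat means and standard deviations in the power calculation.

Check the pilot bones before trusting those inputs. Tibiae with this history can split proximally and spill marrow. They then read as lean, which can shrink your estimated effect and distort its variance. Distal staining gives no warning, because that fat stays put.

1. Hide the group labels and scroll through each raw stack with the faint cortex visible.
2. Mark a bone as ruptured if its wall is split and marrow is missing or escaping. Narrow vascular canals and sparse staining do not qualify.
3. Count ruptures per group, then compare ruptured and intact bones within each group by region. Leakage should lower proximal and total fat while sparing distal fat.
4. Recalculate the total fat means and standard deviation, s, from intact bones.
5. For 80% power at a two-sided 5% level, use roughly n = 16s²/d² per group, where d is the reduction you want to detect.

If few intact bones remain, run a fresh pilot, since no correction factor exists. Neither storage nor flying is a proven cause, but process promptly and scan before shipping as a precaution.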